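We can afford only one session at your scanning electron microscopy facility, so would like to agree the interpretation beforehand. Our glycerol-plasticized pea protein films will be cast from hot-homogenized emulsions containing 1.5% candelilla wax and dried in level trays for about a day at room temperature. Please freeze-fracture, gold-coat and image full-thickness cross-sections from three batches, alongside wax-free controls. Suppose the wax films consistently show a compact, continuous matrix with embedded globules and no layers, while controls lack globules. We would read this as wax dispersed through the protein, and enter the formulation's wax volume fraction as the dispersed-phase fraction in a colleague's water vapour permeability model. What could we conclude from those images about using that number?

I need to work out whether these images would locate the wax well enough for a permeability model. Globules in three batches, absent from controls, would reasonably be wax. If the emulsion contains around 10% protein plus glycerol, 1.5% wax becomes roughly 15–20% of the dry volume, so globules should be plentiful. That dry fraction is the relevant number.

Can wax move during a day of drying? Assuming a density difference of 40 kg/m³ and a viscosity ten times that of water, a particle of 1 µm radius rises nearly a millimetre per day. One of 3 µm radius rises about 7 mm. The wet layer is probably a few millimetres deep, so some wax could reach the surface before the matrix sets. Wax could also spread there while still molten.

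So segregation is plausible, and I have to ask whether I would recognize it. I will be looking at the topography of a broken surface covered in gold. If packed wax and protein fracture similarly, I could see one compact sheet, with globules telling me only that some wax stayed inside.

My estimate cannot tell me whether that happens, and it would send me only to the top face. Here I have to lean on what has been observed experimentally in such films. Fractures that look unlayered can conceal wax-rich zones on both sides, sometimes thicker against the tray. The evidence is thin and gives me no correction factor.

I therefore want contrast that follows the lipid itself, which needs no second SEM session. I would ask for the wax to be dyed with Sudan III before emulsification, and for sections of the dried films to be examined optically at about 200×, from air side to underside, with the wax-free film for comparison. If red bands appear, the film is partly stratified and the formulation value overstates the dispersed phase. If the colour is spread throughout, the dry fraction becomes a defensible input. The fracture images by themselves would not license it.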